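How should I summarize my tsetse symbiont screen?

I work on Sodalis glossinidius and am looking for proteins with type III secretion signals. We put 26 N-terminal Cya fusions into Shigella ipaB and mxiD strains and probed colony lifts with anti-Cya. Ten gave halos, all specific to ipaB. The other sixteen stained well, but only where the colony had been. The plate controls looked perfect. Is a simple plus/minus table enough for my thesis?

Best answer: You can enter the ten pluses, but the other sixteen have no result yet. Colony lifts can miss secretion even with good expression and perfect controls. If your list is rich in real substrates, most of those sixteen could be secreted, although a weaker list may yield few.

Take all sixteen into broth in both strains. Spin down exponential cultures, concentrate the supernatants roughly 25-fold relative to the pellets, and blot both fractions for Cya. Reprobe each for cAMP receptor protein, which must remain with the cells, and IpaD, which must appear in the ipaB medium.

Don't score mere presence of a band, since concentration can reveal a trace of any very abundant fusion. Calculate (S/c)/(S/c + P) from unsaturated supernatant (S) and pellet (P) bands, where c is how many times more culture the supernatant lane represents. There is no validated cutoff, so include known secreted and non-secreted fusions.

Give a plus for clear ipaB-only release, and a minus for none or for a trace despite heavy expression. Failed expression, failed controls or release from mxiD means unresolved.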